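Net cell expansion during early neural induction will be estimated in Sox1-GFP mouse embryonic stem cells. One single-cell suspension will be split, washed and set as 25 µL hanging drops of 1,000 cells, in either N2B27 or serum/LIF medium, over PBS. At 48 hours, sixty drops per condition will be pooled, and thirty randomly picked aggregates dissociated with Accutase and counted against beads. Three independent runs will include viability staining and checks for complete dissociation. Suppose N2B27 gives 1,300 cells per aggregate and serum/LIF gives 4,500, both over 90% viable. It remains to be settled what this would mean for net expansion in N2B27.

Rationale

Dividing by the 1,000 cells seeded would give 1.3-fold expansion in N2B27 and 4.5-fold in serum/LIF. That calculation assumes accurate counts, and also that each aggregate represents everything in one drop.

Accutase can damage fragile cells while releasing them, but high viability and verified dissociation make a threefold counting loss unlikely. Withdrawal of serum and LIF removes growth and survival signals, so slower expansion is plausible, and viability within aggregates would miss dead cells shed earlier. Such death properly belongs in a net figure, however. Even so, N2B27 contains insulin, and mouse embryonic stem cells normally keep dividing briskly during the first two days of differentiation, which makes near stasis somewhat surprising.

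Serum also supplies adhesive proteins and changes the air-liquid surface on which cells settle in a hanging drop. The two media may therefore differ in how completely cells gather into one body. Cells can aggregate well in N2B27, but washed single cells might form several clusters or leave many unincorporated. Three aggregates of 1,300 cells would mean 3,900 cells in a drop, close to the serum/LIF value. Pooling erases the record of which drop produced what, and thirty aggregates can be picked whether the pool holds sixty or nearly two hundred. Random picking and independent runs would simply reproduce the bias. This is a risk rather than an established fault, but it is large enough to explain most of the difference.

The result would therefore show, with good confidence, that N2B27 aggregates contain fewer cells, while leaving net expansion undetermined. Expansion will instead be measured by collecting the entire contents of a known number of drops in each medium, including loose cells, dissociating everything and dividing viable cells per drop by the number seeded. As one precaution, aggregates per drop will be counted before pooling. A 1.3-fold expansion will be reported only if the whole-drop count also comes out near 1,300.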